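When you run gene set enrichment on ChIP-seq peaks with an enhancer-gene map, it seems sensible to drop distal peaks that lack a supported link. Yet maps significantly beat plain nearest-gene assignment only when those leftover peaks go to the nearest gene. With this fallback, most maps do.

The fallback completes coverage and raises sensitivity. The likely reason is that link catalogs are incomplete, so dropping unlinked peaks discards real signal. Simply keeping more peaks could also explain the gain, so do not treat fallback genes as confirmed targets.

Padding enhancers to catch more peaks also backfires. With the fallback in place, extending enhancers to 1 kb hurts far more often than it helps.

Assign your peaks as follows.

1. Pool DNase and FANTOM5 enhancers across cell types, and combine ChIA-PET, FANTOM5 and DNase-correlation links. This combination is among the best, with several others performing about as well.
2. Keep the original enhancer boundaries.
3. Assign distal peaks, those more than 5 kb from a transcription start site, to their linked genes.
4. Assign every remaining distal peak to the gene with the nearest start site.
5. Unless your question concerns only distal regulation, also assign promoter peaks to their nearest gene. Distal peaks alone do not beat nearest-gene assignment of all peaks.

The best maps recover a transcription factor's known functions better than nearest-gene assignment does. On F1, which balances precision and recall, expect a gain of about 0.2 for distal peaks, or about 0.05 when both approaches include promoters. The advantage holds across cell lines and factors, though its size may vary. Pooled maps perform about as well as cell-type-specific ones.

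The fallback and boundary effects hold for Gene Ontology enrichment of transcription factor ChIP-seq in human cell lines, using Poly-Enrich. Whether they carry over to other species, histone marks, gene set collections or enrichment tests isn't established. In those settings, compare links alone, links plus fallback, links plus a shuffled fallback, and nearest-gene assignment on a few peak sets, scoring against matched RNA-seq or known functions. Keep the fallback if it wins. If shuffling does as well, distrust the extra terms, and if links alone do as well, you can drop unlinked peaks.

Plain nearest-gene assignment is still the better choice when avoiding false individual links matters most, because the best map roughly doubles sensitivity but loses about a fifth of the specificity. When your goal is enrichment, use supported links first, leave enhancers unpadded, and send the remaining peaks to the nearest gene.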